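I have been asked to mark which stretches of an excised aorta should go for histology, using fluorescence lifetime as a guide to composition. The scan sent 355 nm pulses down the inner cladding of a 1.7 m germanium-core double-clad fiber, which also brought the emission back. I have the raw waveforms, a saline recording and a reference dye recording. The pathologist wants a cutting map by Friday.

Taking each whole waveform's centroid would make dim stretches look falsely short-lived, because the fiber's own fluorescence pulls it early. That glow overlaps tissue spectrally, but comes mainly from the launch end, so the aorta's pulse should follow it by one round trip, about 17 ns. I will start a time gate in the valley between them, cover five to seven lifetimes, and confirm that saline is flat there. My map will use the gated tissue centroid, minus the gated dye centroid, plus the dye's known lifetime.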